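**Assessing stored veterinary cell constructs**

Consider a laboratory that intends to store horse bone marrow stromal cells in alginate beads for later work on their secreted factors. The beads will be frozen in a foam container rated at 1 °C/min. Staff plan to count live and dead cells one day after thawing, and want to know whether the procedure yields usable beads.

A quick pass would mistake early survival for recovery. In some stem cell hydrogels, equal next-day viability hides weaker secretion and more later death in constructs from a faster container, which is reason to check these beads. Identically rated containers can vary about threefold in cooling time.

Log a medium-filled vial among a full load, aiming for half an hour or slightly more from −10 to −40 °C. If cooling is much quicker, test a slower container on the same batch. Track dead fraction, cell number and a relevant secreted factor through 96 hours against unfrozen beads. Choose a container whose beads stay viable, maintain or increase their cell numbers, and keep secreting.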